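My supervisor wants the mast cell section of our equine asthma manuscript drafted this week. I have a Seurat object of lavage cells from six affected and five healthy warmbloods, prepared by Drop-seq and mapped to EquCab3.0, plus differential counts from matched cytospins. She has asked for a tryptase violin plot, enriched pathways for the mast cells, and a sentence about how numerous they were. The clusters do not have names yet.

My instinct is to type TPSAB1, try TPSB2, browse the unnamed loci and put any failure down to dropout. That would overlook a gene sitting under somebody else's perfectly valid symbol. With this assembly, reportedly under NCBI release 103, tryptase seems to be called RET.

So I will name the cluster from other evidence, using MS4A2, FCER1A, LTC4S, HPGDS and GATA2. Then I will run `FindMarkers(obj, ident.1 = "Mast", only.pos = TRUE)`, sort on `avg_log2FC` and read the top entries for anything out of character. RET gets my attention first.

Its rank alone cannot justify a new name, and our annotation version may be fine. Most of my care should go into the protein. I will retrieve it from the exact reference used for counting and look at its length, since tryptase runs to about 275 amino acids and the real receptor to about 1,100. An alignment against human tryptases should then show close similarity, with the histidine, aspartate and serine of the active site preserved.

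Assuming that holds, `FeaturePlot(obj, features = "RET")` should light up the same cells as MS4A2 and FCER1A, and `VlnPlot(obj, features = "RET")` gives her the violin. Its axis will read "tryptase (annotated as RET)". I should describe this as a strong inference that cannot choose between TPSAB1 and TPSB2.

The gene mapping has to be corrected before I convert orthologues or test pathways. Otherwise I would be feeding a false kinase into the enrichment.

For abundance, I will put the cytospin percentages next to the sequencing ones. Mast cells and granulocytes tend to be underrepresented in sequenced horse lavage, and looser filters are unlikely to bring them back. Loading within an hour in medium with serum and RNase inhibitor might improve future proportions, but the evidence is thin and I should not expect it to rescue mast cells. I would check it against cytology.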